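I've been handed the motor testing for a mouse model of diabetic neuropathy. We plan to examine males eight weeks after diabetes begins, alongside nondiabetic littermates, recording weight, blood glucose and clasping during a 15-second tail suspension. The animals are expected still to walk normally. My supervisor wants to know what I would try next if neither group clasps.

I would be judging a slight impairment on a timetable made for gross ones. Until enough time passes, a delayed response is indistinguishable from none. Some drug-treated Toxoplasma parasites get counted as dead for this reason: they need about twelve days to clear visible holes in a cell layer, and plates are usually read within seven.

For me, the awaited event is leg closure, so stopping early would make damaged nerves seem healthy. That's only a suspicion, since the evidence comes from one inherited demyelinating model. There, mildly affected mice tend to remain spread for a minute or two before gradually closing, whereas most wild types remain spread for six.

Before recording a negative, I'll get approval to film a single six-minute suspension, stopping for distress. I'll measure the hindlimb angle blind at 1–2 and 4–5 minutes, and plot it minute by minute in case onset differs in diabetes. If I'm right, the groups should separate late, and I'll then check nerve conduction.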